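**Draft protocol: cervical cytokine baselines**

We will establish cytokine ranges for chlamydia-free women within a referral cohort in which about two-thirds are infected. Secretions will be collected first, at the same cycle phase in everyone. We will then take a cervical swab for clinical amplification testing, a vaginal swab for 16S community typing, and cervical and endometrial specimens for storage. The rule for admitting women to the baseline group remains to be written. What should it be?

**Comments**

Menstrual variation is the familiar threat to cytokine ranges, and sampling at one phase deals with it.

The harder matter is certifying absence from a single sample when presence is the norm. However little an assay can detect, it sees only what was collected, and a small fraction missed from a large group can be a sizeable fraction of those left over.

With 95% clinical sensitivity, about 9% of your test-negative women would be infected. Low burden and differences between swabs or sites are probably responsible. Any inflammation in these women would push up the limits that you publish as normal.

The 16S libraries can expose some of them. At this prevalence, chlamydial reads in a test-negative woman are more likely to mean missed infection than cross-talk, even though sequencing is the less sensitive method. The supporting evidence is thin, so build confirmation into the rule:

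1. Check that the reference database assigns C. trachomatis, since vagina-specific ones may not, and search all libraries before fixing the group.
2. For test-negative women with reads, run replicate specific qPCR on separate extractions of the stored cervical and endometrial specimens.
3. Include blanks and women negative by both methods. Distrust the confirmation if those women are positive about as often.
4. Reclassify confirmed cases as infected, and exclude them along with every diagnostic positive.
5. Recalculate the ranges under the original labels as a sensitivity analysis.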